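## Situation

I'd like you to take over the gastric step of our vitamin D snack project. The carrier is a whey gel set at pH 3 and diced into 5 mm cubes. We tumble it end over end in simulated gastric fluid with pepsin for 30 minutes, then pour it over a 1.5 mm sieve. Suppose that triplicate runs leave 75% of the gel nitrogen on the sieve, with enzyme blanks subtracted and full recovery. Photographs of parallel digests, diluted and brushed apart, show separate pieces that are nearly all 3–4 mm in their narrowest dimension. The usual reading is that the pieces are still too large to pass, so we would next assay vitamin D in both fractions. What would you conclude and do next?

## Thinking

The sieve separates by size only if pieces reach the mesh individually, so I first wondered whether small fragments could have stuck together or formed a mat. Soft protein gels can do that, making a well broken sample look intact. Your photographs test this, however. After dilution and brushing, nearly all the pieces are still at least twice the 1.5 mm opening in their narrowest dimension, so they would be retained even if perfectly dispersed. Enzyme nitrogen and lost material cannot plausibly explain the result either, given the blanks and full recovery.

Next I would see whether size and nitrogen agree. A 5 mm cube eroding evenly to 3–4 mm keeps only about 22–51% of its volume, whereas keeping 75% would leave an edge of about 4.5 mm. Uniform surface erosion is therefore an incomplete description. But the narrowest dimension does not give the volume, and a piece measuring 3.5 by 5 by 5 mm retains 70%. The cubes could also have split or expelled water while keeping their protein. These possibilities stop me from calculating an erosion rate from the photographs, but all of them leave pieces too large to pass.

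Could the missing quarter of the nitrogen stand in for vitamin release and spare you the assay? Pepsin diffusing through a gel at roughly a few times 10⁻¹¹ square metres per second travels only a few tenths of a millimetre in 30 minutes, so the cores should be largely undigested. Soluble protein and peptides can nevertheless leach out, while vitamin D, being very poorly soluble in water, may stay behind or leave attached to protein or fat. Its distribution has to be measured.

I am confident that the usual reading holds: after 30 minutes in this model, most of the gel protein remains in pieces too large for the sieve. I would go ahead and assay vitamin D in both fractions, expressing each as a share of the amount loaded and comparing that with the 75:25 nitrogen split.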